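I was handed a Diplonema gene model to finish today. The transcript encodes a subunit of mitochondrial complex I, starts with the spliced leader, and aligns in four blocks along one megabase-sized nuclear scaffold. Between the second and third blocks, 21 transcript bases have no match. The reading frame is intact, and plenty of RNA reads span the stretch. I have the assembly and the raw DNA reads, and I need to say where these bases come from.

The usual move is to assume a small extra piece and search for a near-exact match. Its flaw is that an edited sequence may no longer resemble its source. In genes encoded in diplonemid mitochondria, dense A-to-I and C-to-U editing near module ends can halt an alignment, so the end of an ordinary module passes for a missing one. For such a gene, I would first extend both neighbours into their flanks, allowing genomic A against cDNA G and genomic C against cDNA T.

This transcript, though, carries the spliced leader and lies along a nuclear scaffold. Only its protein goes to the mitochondrion, so the RNA never meets the editing machinery there. The blocks are nuclear exons, and the likely explanation is a short exon that the aligner failed to seed. The ordinary search is right.

First, I will extract the scaffold sequence between blocks two and three, in transcript orientation, and search it for the exact 21 bases. If that fails, I will use a short word size, allow a mismatch or two for allelic differences, and trim the query ends in case the aligner misplaced a boundary.

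Next, I will inspect the introns implied by any hit and compare their borders with those of well-supported introns in this genome. I will also check that the joined exons reproduce the transcript and its reading frame.

Then I will add the candidate exon to the model and remap the RNA reads with a splice-aware aligner, looking for reads that cross both new junctions.

If the interval has no match, I will look for an assembly gap and search the raw DNA reads, because the scaffold may have lost a few bases or represent another allele. With a supported hit, I will annotate the exon. Without one, the stretch stays unassigned.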